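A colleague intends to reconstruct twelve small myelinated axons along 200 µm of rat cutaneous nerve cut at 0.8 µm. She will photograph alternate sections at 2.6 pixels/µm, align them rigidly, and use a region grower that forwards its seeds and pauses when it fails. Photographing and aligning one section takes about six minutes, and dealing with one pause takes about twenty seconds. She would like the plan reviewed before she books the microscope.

Leaving out sections is a false economy when the axons are mostly under about 4 µm and correcting the tracker is the main labour. In this kind of material, a 1.6 µm spacing produces about a third more pauses in total than 0.8 µm does. Here, however, one image costs as much time as eighteen corrections.

The complete series would contain about 250 images. At roughly one pause per axon per twenty images, twelve axons would need about 150 corrections. Her plan raises that to about 200, and the additional fifty take around seventeen minutes. Preventing them would mean photographing and aligning another 125 sections, which takes twelve and a half hours. Imaging dominates so heavily that the extra pauses hardly affect the total.

She should give the traces the inspection they need at any spacing, looking for switches between axons and for pale spaces between sheaths picked up by mistake. The plan is sound, and she should book the microscope for alternate sections as proposed.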